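A builder of DNA nanostructures would naturally assume that if sulfur-modified building blocks protect against enzymes in serum, more will protect better. Yet protection peaks at modest substitution. Heavily modified strands can still be made, but they misfold and are readily destroyed, possibly because their bases pair weakly. Helpful treatments can, in excess, spoil what they were meant to deliver.

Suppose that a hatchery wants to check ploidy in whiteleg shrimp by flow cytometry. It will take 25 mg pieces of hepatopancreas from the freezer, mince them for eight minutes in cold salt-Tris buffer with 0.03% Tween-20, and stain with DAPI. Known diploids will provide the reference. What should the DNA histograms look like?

This plan also applies a treatment on the assumption that there is still something to gain. Once the benefit is exhausted, only damage accumulates. Detergent corresponds to the sulfur, and intact nuclei to folded particles. Expect fewer usable nuclei and more debris, perhaps blurring the peaks enough to make good samples unclassifiable.

The nanostructures do want some modification, whereas this tissue needs no detergent. Thawing in buffer already releases its nuclei, and Tween can leave them unusable, probably because they are exposed, although the evidence is only qualitative. Thaw the pieces directly in 1 mL of cold, detergent-free salt-Tris buffer. Mince for one minute, pipette for another, and pass through 40 µm and then 20 µm strainers before staining.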